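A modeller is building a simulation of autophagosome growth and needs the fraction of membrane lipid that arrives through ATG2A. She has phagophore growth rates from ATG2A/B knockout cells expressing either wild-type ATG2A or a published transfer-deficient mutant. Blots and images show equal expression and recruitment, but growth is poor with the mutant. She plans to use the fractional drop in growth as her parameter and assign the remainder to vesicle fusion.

Nothing in these data measures whether the recruited mutant captures a second membrane. To see why that matters, let N be the number of recruited molecules, f the fraction bridging two membranes, and k the transfer rate per bridge. In a simple model, flux is J = N × f × k. With equal recruitment:

J(mutant)/J(wild type) = [f(mutant)/f(wild type)] × [k(mutant)/k(wild type)].

Either factor can lower flux, in cells or in a bulk transfer assay. Lost contacts might also hinder other supply routes, so her subtraction could overstate delivery through ATG2A.

Tethering therefore needs an independent measurement. Compare purified proteins for capture of fluorescent liposomes by bead-bound membranes, titrating below saturation and including a no-protein control. Then measure transfer with matched lipids, vesicle sizes and partners. Equal capture with lost transfer points to k. Otherwise, she should leave the parameter unresolved and simulate both explanations.

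She cannot borrow a correction for f, because the reported tethering defects of such mutants rest on one unquantified in vitro observation.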